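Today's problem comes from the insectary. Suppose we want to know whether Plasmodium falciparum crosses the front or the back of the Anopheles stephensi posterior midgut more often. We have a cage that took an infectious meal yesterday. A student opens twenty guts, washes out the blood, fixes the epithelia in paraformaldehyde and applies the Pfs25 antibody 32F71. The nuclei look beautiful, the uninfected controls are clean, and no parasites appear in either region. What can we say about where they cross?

A hasty report would say that nothing invaded, when these guts could be heavily infected. This antibody apparently does not bind ookinetes after paraformaldehyde. Its epitope probably changes shape, although that is unproven. And notice that clean negative controls are exactly what a failed stain produces.

So ask the stain to find something you know is there. Split infected bloodmeal material, stain half unfixed and half fixed, and run uninfected material alongside.

Now, how do we get our map? Collect blood-filled guts at 28–32 hours, and record which end is which. Cut a complete series of 2 µm sections, roughly 300–400 per gut, stain with Giemsa and search at 400–1000×. Follow each parasite through neighbouring sections so that you count it once. Record its region and whether it lies on the luminal side, within the epithelium or beyond it as an oocyst.

To see where they settled, stain intact, unfixed guts with FITC-32F71 at 56–62 hours. Finally, save siblings for day 10, because abundant oocysts then would expose a false blank today.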